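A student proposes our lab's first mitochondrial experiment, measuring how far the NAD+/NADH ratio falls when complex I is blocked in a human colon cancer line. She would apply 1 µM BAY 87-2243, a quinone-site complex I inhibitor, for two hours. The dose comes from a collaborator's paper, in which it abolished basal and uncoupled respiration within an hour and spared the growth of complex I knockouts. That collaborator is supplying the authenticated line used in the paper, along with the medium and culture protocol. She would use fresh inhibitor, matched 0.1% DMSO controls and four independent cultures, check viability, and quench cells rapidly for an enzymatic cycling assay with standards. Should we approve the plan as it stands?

The inhibitor is the first thing to question, because compounds that occupy the quinone site tend to be greasy and can have other targets. Rotenone, for example, also disturbs microtubules. Here, though, the same dose spared complex I knockouts, which argues against important unrelated toxicity. Growth cannot exclude every metabolic side effect, but together with a short exposure and a viability check it is good support.

A greasy compound could also be soaked up by serum, leaving the block incomplete. That would matter if she were borrowing a dose from different cells or medium. She has the same authenticated line, medium and protocol, and is allowing twice the time that abolished respiration. Loss of uncoupled respiration also indicates that the respiratory chain itself was blocked. Setting up oxygen measurements to repeat this would add little.

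The medium does more than feed the cells. Any pyruvate in it accepts electrons from NADH through lactate dehydrogenase, and media that support complex I knockouts often contain some. This could soften the fall in the ratio. However, it would be a real part of how these cells respond, and both arms share it. Her number will apply to that medium, and changing the recipe would weaken the link to the validated dose.

Could the treatment distort the assay itself? Cycling reactions use a dehydrogenase and an electron carrier, but they do not depend on complex I, and little drug should reach them after extraction. The DMSO is low and matched. NADH can oxidize during harvesting, which rapid quenching addresses. The assay pools compartments and includes protein-bound nucleotide, so it gives a whole-cell ratio, which is a fair answer to the question she has posed.

I would expect a clear fall, although I would not predict its size, and four independent cultures should give a useful first estimate. I am confident enough in the design to say yes, approve it as it stands.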